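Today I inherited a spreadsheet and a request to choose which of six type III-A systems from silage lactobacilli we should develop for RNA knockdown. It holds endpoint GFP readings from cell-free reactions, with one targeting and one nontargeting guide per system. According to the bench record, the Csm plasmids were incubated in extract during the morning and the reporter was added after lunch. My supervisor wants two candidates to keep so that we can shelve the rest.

These readings arise as the extract makes GFP while Csm acts against its expression, so they reflect the schedule and guide as well as the system. Here Csm was expressed first. Although that boosts repression by Cascade, it can leave functional Csm looking inert. Sorting this spreadsheet could therefore eliminate our best candidate.

Before choosing, I need a rerun with every plasmid present from the start, using 1 nM effector plasmid and 0.5 nM reporter for 16 hours at 29°C. Each system gets several guides near the transcript's beginning, because a late site may also hide activity. Target flanks must not pair with the crRNA tag.

I will subtract the mix-only blank from each endpoint and divide targeting by nontargeting signal, across three independent experiments. Systems that repress reproducibly while a template-strand control stays near one make my shortlist for testing in cells. The others remain unresolved.

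Support for these defaults is narrow, so I will also check one working guide under both schedules, with a nontargeting control for each.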